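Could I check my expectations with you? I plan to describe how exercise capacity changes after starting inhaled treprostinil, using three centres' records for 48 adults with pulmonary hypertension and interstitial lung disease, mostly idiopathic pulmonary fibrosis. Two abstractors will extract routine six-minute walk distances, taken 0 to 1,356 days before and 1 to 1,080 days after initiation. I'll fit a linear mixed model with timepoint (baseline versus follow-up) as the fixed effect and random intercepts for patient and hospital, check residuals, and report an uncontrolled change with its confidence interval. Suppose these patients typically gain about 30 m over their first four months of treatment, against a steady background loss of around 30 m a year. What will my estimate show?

Your timepoint coefficient will estimate the average difference between the two sets of walks, including all the disease progression between them. The main concern is therefore how far apart those walks are. A baseline recorded two years before initiation is about 60 m above the patient's capacity when treatment starts, and a late follow-up adds further decline. Random intercepts account for differing levels between patients and hospitals, but not for elapsed time.

If the benefit persists, the expected change is roughly 30 m minus 30 m for each year between tests. An average gap of one year cancels the gain, or about sixteen months if your 30 m is already net of decline. A two-year gap gives around −30 m, and the midpoints of your ranges would give around −70 m. Your tests probably cluster nearer initiation than those midpoints, but the long tails pull up the mean gap, and walks in the first few days capture little benefit anyway.

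Patients who die or become too ill to walk will also lack follow-up tests. That would make the change look more favourable, but would not reliably offset the timing problem.

I would expect an estimate near zero or negative, understating the real early gain, with the exact value depending on your test dates. Residuals could look perfectly acceptable, and calling the change uncontrolled would not stop readers from inferring that treatment did little. Have your abstractors record every walk with its date, then make the main comparison between a baseline within about three months before initiation and a follow-up at three to six months, reporting who is missing. You can also use all the walks in a model of continuous time, with separate slopes before initiation, over the first four months and afterwards.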